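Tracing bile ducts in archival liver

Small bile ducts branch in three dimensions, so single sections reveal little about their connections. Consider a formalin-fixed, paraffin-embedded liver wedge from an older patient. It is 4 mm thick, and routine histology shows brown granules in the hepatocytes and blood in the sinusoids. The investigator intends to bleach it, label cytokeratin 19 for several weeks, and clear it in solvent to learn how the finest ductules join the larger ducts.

Quench pigment between bleaching and immunolabeling. Immerse the washed block for three hours in darkness in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Wash with PBS for one hour, another hour, and overnight. Suppression persists through staining and clearing. Postponing copper until after labeling, the thin-section convention, sacrifices specific fluorescence as well.

This rule has only qualitative support, and experience differs among laboratories. Confirm it on identically imaged pieces with and without copper, including no-primary controls. Background should drop while signal above background persists from surface to center.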